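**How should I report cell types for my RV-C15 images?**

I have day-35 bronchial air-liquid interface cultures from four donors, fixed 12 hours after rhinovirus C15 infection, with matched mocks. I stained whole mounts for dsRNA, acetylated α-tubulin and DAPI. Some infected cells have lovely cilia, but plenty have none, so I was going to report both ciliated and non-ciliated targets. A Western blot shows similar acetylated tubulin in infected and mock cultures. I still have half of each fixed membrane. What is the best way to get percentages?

**Best answer**

Ciliated cells can stay FOXJ1-positive yet lose their apical tubulin staining by 12 hours of rhinovirus C infection. Many of your apparently non-ciliated targets may be such cells. Your blot cannot exclude this, because tubulin disperses through the cell with little change in its total amount. Staining the receptor CDHR3 will not settle it either, since that declines too.

Use the remaining membrane halves to assign identity by FOXJ1, the ciliated-lineage transcription factor.

1. Combine anti-dsRNA J2 at 1:1000 with anti-FOXJ1 2A5 at 1:200. They are mouse IgG2a and IgG1, respectively, so you need isotype-specific secondaries. Include DAPI, and add directly conjugated anti-acetylated tubulin last.
2. Choose each donor's FOXJ1 cutoff from tufted versus untufted cells in the mock.
3. Acquire the whole epithelial depth at steps no larger than 1 µm, and find each infected cell's own nucleus in orthogonal views. Most dsRNA is perinuclear, but expect roughly a fifth of infected cells to have a peripheral ring with the nucleus pushed apically.
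4. Call FOXJ1-positive cells ciliated even when they look bald. This step matters most. Note apical, dispersed or absent tubulin as a separate observation.
5. Call cells with neither FOXJ1 nor a tuft non-ciliated. Count obvious tufts without FOXJ1 as ciliated but flag them, and keep untraceable cells on their own list.
6. Per donor, calculate 100 × ciliated infected cells ÷ scorable infected cells. Repeat using only tufts, and show the difference.

Not every lab sees the same thing, and the support comes from few donors, so verify it in yours. Compare how often FOXJ1-positive cells lack tufts in infected cells, uninfected neighbors and mocks. More among infected cells, particularly with dispersed tubulin, points to damage over immaturity. If you flag many cells, question FOXJ1's stability. Finally, missing staining does not prove that cilia were shed, and detached cells escape both counts.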